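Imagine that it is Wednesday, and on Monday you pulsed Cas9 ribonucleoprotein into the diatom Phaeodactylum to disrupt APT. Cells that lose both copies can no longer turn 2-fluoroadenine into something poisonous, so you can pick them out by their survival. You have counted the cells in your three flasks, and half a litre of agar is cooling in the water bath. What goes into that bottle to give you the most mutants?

The usual choice is the drug alone, and it costs you a substantial share of your mutants. Alongside 10 micromolar 2-fluoroadenine, put in adenine at 5 micrograms per millilitre, which is 2.5 milligrams for your bottle. You may object that adenine sickens normal cells, and that your mutants have lost the enzyme that recycles it. You are right twice, yet recovery improves and unedited cells still die. We don't know why, and direct evidence is slim, so try both media once and count verified mutants from equal numbers of cells.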